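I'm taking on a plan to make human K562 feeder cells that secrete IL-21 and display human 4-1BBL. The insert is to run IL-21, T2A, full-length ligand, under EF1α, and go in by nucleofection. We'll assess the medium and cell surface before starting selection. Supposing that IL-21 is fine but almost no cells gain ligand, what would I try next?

Good secretion would tell me that the message is being translated. What stands out is that it carries two different sets of membrane-targeting instructions, read one after the other. A ribosome that has obeyed the first might not be free to obey the second, though that remains speculation.

For me, the first is IL-21's signal peptide, and the second is the ligand's type II signal anchor. Mouse 4-1BBL is almost absent from the surface when it follows IL-12 and T2A. I have another species, cytokine and host cell, so I can only suspect the same. If it applies, I could spend weeks selecting clones for a fault built into the insert.

My next construct will therefore start with the membrane protein. Getting it displayed takes priority over sparing its C-terminus twenty extra residues. I'll use Kozak, ligand with its anchor and without a stop codon, T2A, and IL-21 with its signal peptide and stop. I'll run that beside the original and a two-plasmid mixture, holding total DNA constant. Any order that loses surface staining or secreted cytokine at 48 hours won't go into selection.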